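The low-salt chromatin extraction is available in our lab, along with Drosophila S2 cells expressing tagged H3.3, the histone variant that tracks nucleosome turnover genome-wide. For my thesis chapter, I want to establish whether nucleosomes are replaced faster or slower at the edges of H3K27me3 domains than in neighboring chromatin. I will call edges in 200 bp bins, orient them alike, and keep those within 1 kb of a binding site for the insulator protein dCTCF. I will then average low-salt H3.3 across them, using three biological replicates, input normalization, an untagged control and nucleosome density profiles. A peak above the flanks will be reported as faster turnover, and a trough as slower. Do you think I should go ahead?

A trough in H3.3 could simply mean fewer nucleosomes, especially where a bound protein displaces them, but our density profiles let us account for that. The untagged control and input cover background recovery and mapping bias. Uncertain edge positions would mostly blur the average, so none of this stands in the way.

Low-salt H3.3 is a less direct matter. It tracks turnover across the genome largely because active chromatin is both soluble and frequently replaced. At a domain edge, solubility itself changes, since Polycomb chromatin is compact and large insulator complexes can hold nearby nucleosomes in the insoluble pellet. Those nucleosomes could be exchanging rapidly and still be scarce in our extract, giving a trough that we would call slow turnover. Dividing by total input would leave that bias intact, while dividing by soluble input would still tell us only the H3.3 content of the nucleosomes that came out. Steady-state abundance also depends on which histone is deposited, as well as how often.

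Then there is the choice of edges. Every one we keep lies within 1 kb of dCTCF, and insulator sites have their own accessible, actively remodeled chromatin, often near promoters. A feature a few nucleosomes wide, scattered within that distance, would average into a peak or trough centered on the edge even if edges had no effect at all. The flanks are not selected for dCTCF, so they cannot control for it, and replicates would faithfully reproduce the pattern.

We should not go ahead with the proposed interpretation. It is almost certain that this design cannot separate an edge effect from a dCTCF effect, and there is a real, though less certain, risk that extraction reverses the apparent direction. We should measure replacement in total chromatin with a timed histone label, such as CATCH-IT, and compare our edges with both edges lacking dCTCF and dCTCF sites far from any edge. Low-salt H3.3 can then serve as supporting evidence in the chapter.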